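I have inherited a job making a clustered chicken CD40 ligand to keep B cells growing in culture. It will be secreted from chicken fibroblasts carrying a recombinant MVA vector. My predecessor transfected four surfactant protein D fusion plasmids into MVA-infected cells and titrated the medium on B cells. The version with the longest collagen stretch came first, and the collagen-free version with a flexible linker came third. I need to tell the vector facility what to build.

I'll order both. The screen measured expression from plasmids, and a collagen-containing winner can be made so poorly from the viral genome that it loses, even with the same cassette and cells. Repeating the transfection wouldn't reveal that. Once both recombinants are sequenced and titred, I'll infect fibroblasts at equal multiplicity, harvest together and titrate the medium. Whichever reproducibly gives more activity per millilitre gets the job. The evidence is narrow and comes from Copenhagen vaccinia, so this comparison is how I'll learn whether it applies to MVA and my ligand.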